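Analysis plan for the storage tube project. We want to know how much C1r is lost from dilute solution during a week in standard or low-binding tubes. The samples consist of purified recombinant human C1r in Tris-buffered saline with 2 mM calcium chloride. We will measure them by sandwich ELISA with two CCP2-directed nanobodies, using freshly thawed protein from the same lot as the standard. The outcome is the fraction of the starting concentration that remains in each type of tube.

We will use the ordinary diluent and read concentrations directly from the standard curve. CCP2 nanobodies can miss C1r in serum, probably because calcium-dependent assembly with C1s and C1q hides their epitopes, and serum therefore calls for 5 mM EDTA. Our tubes contain purified C1r with neither partner, so C1 cannot form despite the calcium, and no dissociation step is needed. We will subtract blanks, fit a four-parameter logistic curve, correct in-range readings for dilution, and divide each by its starting concentration. Low readings will count as loss of detectable C1r.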